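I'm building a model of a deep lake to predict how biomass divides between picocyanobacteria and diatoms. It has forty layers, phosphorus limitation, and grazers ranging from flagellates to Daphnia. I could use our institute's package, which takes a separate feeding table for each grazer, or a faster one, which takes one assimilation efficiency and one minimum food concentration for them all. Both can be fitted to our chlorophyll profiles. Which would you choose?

The difference that concerns me is the single cutoff imposed on consumers of such different sizes. Wherever predation stops at a common floor, the strongest competitor among the prey may be spared the losses that would otherwise make room for its rivals.

In your lake, that would mean flagellates leaving too many picocyanobacteria, which would take up phosphorus at the diatoms' expense. You could underpredict diatoms and still fit every chlorophyll profile.

I'd choose the institute's package. In a marine upwelling model, a shared low-food refuge can make tiny cells dominant and diatoms scarcest, probably through this overprotection, whereas thresholds that increase with grazer volume allow coastal diatoms to dominate. For a lake that is only a suspicion, so test it. Enter each grazer's threshold as 0.012·V^0.27 mmol C/m³, with V in µm³, treating these as provisional marine values, and let it feed only on preference-weighted prey above that level. Run again with 0.025 as the coefficient, and once more with a common threshold, changing nothing else. Then judge all three against seasonal biomass estimates for each group from your lake.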